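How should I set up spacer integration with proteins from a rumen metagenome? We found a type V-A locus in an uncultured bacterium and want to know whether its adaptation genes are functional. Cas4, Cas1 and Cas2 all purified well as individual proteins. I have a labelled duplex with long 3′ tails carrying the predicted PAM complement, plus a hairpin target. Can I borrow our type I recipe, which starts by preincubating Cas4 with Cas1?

That recipe alone could make a functional locus look dead. Some type I Cas4 proteins need Cas1, but separately purified type V-A Cas1 can switch Cas4 off. The tails then stay too long to integrate. This behaviour is known from Francisella proteins and may not carry over to yours, so test both orders.

In one tube, give 10 nM duplex about 5 µM Cas4 alone for 30 minutes at 18 °C. Include 10 mM MgCl₂ and 1 mM DTT, and adjust dose and time until shortened DNA persists without being destroyed. Nanomolar enzyme is unlikely to be enough. Follow with 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C.

In a second tube, supply the proteins together. Also include a tube lacking Cas4, and check Cas1–Cas2 on a pre-trimmed duplex.

Finally, compare Cas4 cleavage with and without Cas1. If Cas1 suppresses cutting, keep the staged order or try co-expressing and co-purifying all three. If cutting requires Cas1, keep them together.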